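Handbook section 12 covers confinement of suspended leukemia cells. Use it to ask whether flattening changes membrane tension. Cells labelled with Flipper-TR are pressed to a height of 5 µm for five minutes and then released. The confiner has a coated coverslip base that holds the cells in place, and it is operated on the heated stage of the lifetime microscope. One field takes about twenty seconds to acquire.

The confiner operates on the microscope, so cells can be measured while they are compressed. Timed fixation of prestained cells is useful when transfer or settling would let a brief response fade before imaging. Neither delay occurs here, so use ordinary live acquisition.

1. Let the stage temperature stabilize, because temperature affects lipid packing and therefore lifetime.
2. Image a field before lowering the piston, so that each cell serves as its own reference.
3. Compress, refocus on the equator, and acquire several frames. Twenty-second exposures fit comfortably within the hold.
4. Release and image those cells again, since following their recovery helps distinguish a reversible response from damage or drift.
5. Repeat the schedule on an unconfined sample to reveal changes caused by light or elapsed time.
6. Fit a double exponential to plasma membrane pixels and record the component with most photons. Excluding the interior keeps internalized dye from biasing the value.
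7. Report paired lifetime changes as evidence consistent with altered tension, because the probe is also sensitive to lipid composition.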